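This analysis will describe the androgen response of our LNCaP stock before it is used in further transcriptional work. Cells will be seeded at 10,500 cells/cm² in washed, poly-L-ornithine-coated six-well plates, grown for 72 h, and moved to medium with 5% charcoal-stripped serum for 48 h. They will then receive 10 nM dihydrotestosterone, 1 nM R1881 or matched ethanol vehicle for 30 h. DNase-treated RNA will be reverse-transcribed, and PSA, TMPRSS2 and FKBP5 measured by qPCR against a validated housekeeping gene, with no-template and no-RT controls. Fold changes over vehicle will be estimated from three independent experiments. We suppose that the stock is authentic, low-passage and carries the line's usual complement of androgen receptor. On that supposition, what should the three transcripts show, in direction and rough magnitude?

I picture the cells landing on poly-L-ornithine, attaching over the first day and dividing once or twice by 72 h. They are still subconfluent when the medium changes. Could the coating alter their response to hormone? Adhesion signalling can modulate the androgen receptor, but this surface mainly holds cells electrostatically, excess polymer has been washed away, and vehicle cells sit on it too. It would have to nearly disable the receptor, or activate it strongly without ligand, to erase the response. Neither is likely, and its main effect should be fewer cells lost during medium changes.

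Over the next 48 h in stripped serum, the cells lose most of their androgen supply. Growth slows and the target transcripts fall. I wonder whether they drift out of their responsive state, but pronounced neuroendocrine-like change generally takes longer deprivation. After two days they should retain ample receptor, with a usefully low baseline.

When hormone arrives, the receptor enters the nucleus within about an hour, and the transcripts accumulate over the following hours. Both ligands activate the line's T878A receptor. The cells also glucuronidate dihydrotestosterone, so its concentration will fall during the 30 h. However, 10 nM starts well above what is needed, the culture is fairly sparse, and the messages outlast the stimulus. Depletion might trim that response but should not abolish it. R1881 resists metabolism and is close to saturating at 1 nM.

I therefore expect all three transcripts to rise clearly over vehicle with both ligands. As rough estimates, PSA should increase 5- to 30-fold, TMPRSS2 5- to 20-fold and FKBP5 10- to 50-fold, with the exact values depending heavily on how thoroughly the serum was stripped. The two ligands should give broadly similar results, with R1881 perhaps a little stronger. The plan should describe the stock's androgen response well as it stands.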